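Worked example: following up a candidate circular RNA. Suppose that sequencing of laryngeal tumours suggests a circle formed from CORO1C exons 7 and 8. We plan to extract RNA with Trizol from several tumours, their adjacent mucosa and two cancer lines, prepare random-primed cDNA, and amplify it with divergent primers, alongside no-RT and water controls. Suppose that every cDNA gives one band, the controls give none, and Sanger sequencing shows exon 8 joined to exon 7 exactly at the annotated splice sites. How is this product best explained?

I start with what the sequence shows: the end of exon 8 lies upstream of the start of exon 7, an order that ordinary CORO1C mRNA cannot supply. Divergent primers would amplify this from a circle, but I should ask what else could put that junction in the cDNA.

The samples differ from the no-RT controls in having met reverse transcriptase, so any artefact made by that enzyme would not cancel in the comparison. Template switching is the obvious candidate, and it can be reproducible. However, it follows short stretches of sequence similarity and has no reason to respect splice sites. To explain this result, it would have to produce one dominant product joined precisely at the annotated donor and acceptor in every sample. That is unlikely unless the two boundaries share a substantial repeat, which I can check from the sequence.

A real linear RNA could also carry the junction, through trans-splicing or transcription of a tandem duplication. The no-RT control would miss both, because the junction would only arise on splicing. But a tumour-specific duplication would not appear in every adjacent mucosa and in both cell lines, and an inherited one would have to be shared by all these people. Trans-splicing isn't strictly excluded, but it is rare in human cells compared with back-splicing, so I see no reason to prefer it.

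The product is best explained by a real circular RNA, formed by back-splicing the exon 8 donor to the exon 7 acceptor of CORO1C and present in the tumours, mucosa and both lines. Resistance to RNase R, compared with linear CORO1C mRNA, would confirm the topology more directly, and I would expect it to do so. These endpoint bands establish presence, so any claim that tumours contain more would need a quantitative assay.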